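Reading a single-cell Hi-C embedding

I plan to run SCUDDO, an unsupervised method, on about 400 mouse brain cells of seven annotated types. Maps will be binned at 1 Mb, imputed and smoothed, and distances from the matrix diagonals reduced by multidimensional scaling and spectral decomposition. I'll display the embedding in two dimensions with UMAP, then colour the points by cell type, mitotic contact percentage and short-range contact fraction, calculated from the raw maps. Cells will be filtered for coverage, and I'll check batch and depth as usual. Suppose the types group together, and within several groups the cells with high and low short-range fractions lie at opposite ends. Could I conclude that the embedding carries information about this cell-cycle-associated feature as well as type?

Each diagonal of a Hi-C map holds contacts at one genomic separation, and the balance of short- and long-range contacts shifts through the cell cycle, so an embedding built from diagonals can naturally retain that variation. Your colours are added afterwards and play no part in placing the cells. UMAP distorts distances, but it would be unlikely to sort cells by short-range fraction in several separate groups unless the embedding contained related structure.

So yes, with depth and batch checked, you could conclude that the embedding carries information about short-range contact fraction as well as cell type. Seeing the gradient within types shows that it goes beyond differences between those types.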